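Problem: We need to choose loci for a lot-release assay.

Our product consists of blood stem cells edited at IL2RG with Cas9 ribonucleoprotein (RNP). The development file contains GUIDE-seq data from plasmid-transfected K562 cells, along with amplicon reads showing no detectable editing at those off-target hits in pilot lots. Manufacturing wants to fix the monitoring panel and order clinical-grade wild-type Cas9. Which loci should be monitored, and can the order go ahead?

Diagnosis: Both decisions depend on knowing which sites the product has edited, and the file does not yet establish that. Heavier Cas9 exposure in K562 cells does not ensure discovery of the sites most susceptible in stem cells. An assay restricted to those hits could pass every lot while real editing goes unmonitored.

Action: Hold the order and broaden the survey. Combine the hits with all genomic matches having up to three mismatches in the guide's 19 PAM-proximal bases, regardless of their K562 status. Deep-sequence this set in pilot lots made by the final process, alongside unedited cells from the same donors. Verify borderline findings in additional donors.

Put reproducibly edited loci on the monitoring panel. If there are any, evaluate high-fidelity Cas9, and prefer it if resequencing shows less off-target editing with comparable on-target indels, integration and viability. Document site selection, the number tested per enzyme and assay sensitivity.

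Caution: Data on such omissions are sparse, so your survey may find none. It cannot exclude unlisted sites or large structural changes.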